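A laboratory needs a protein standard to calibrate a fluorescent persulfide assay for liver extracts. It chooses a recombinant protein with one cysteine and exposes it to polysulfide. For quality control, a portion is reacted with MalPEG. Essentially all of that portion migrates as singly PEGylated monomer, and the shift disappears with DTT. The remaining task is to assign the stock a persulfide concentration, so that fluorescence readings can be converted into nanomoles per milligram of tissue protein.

A standard must be characterized in the form in which it will be used. MalPEG treatment can sever sulfur bridges between subunits, so even fully crosslinked material may pass this quality check and distort every tissue value. Electrophorese unlabeled stock beside the labeled portions in SDS, omitting reductant and boiling. Calculate its crosslinked share from band intensities as dimer/(dimer + monomer). That share cannot be counted as free persulfide. If it is substantial, reject the batch. If the stock is monomeric, confirm its sulfur content by intact mass before assigning a concentration.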